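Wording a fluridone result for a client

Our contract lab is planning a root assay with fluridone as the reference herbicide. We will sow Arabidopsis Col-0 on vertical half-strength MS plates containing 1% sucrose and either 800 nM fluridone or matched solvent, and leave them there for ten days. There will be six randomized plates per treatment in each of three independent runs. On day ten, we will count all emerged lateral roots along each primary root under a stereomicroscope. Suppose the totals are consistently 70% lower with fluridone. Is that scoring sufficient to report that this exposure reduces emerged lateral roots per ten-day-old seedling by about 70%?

The proposed claim concerns a count per seedling, at a fixed age, after a defined exposure. A side effect undermines it only by making that count inaccurate or by producing a difference that fluridone did not cause.

Fluridone blocks carotenoid synthesis, so it can bleach shoots, lower abscisic acid and slow growth. Exposure from sowing may also shift germination timing. Treated seedlings could therefore have shorter primary roots and be less developed, but these are routes by which the exposure lowers the total. They would matter for a claim about branching density or a specific effect on initiation, and neither is being made. Likewise, primordia that never emerge fall outside the stated endpoint, so clearing and staging them would not change the answer.

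Sucrose feeds bleached seedlings and itself influences branching, while plate illumination affects the severity of bleaching. Both may shape the size of the response, but they are shared assay conditions. Any effect of the solvent is covered by the matched control. Bleaching should not conceal laterals, since roots are already essentially unpigmented, and a stereomicroscope resolves short emerged ones. Counting along the entire primary root also avoids comparing mismatched segments.

Seedlings on one plate share moisture, light and position, but six randomized plates per treatment spread those influences across the comparison. A reduction this large, repeated in three independent runs, is not plausibly a plate or batch accident.

Yes, the scoring is sufficient, and that outcome can be reported with confidence. Run the assay as planned and write, "Continuous exposure to 800 nM fluridone from sowing reduced emerged lateral roots per ten-day-old Arabidopsis Col-0 seedling by about 70% relative to solvent controls, on vertical half-strength MS plates with 1% sucrose, across three independent runs."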